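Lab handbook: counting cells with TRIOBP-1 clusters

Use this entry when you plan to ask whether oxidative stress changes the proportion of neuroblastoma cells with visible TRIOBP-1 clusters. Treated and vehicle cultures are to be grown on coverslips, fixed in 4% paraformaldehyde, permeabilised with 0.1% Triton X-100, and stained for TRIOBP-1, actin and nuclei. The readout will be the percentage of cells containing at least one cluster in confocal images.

Detergent strength matters when an actin-binding protein is judged aggregated because it stays in a pellet. In some human cortex samples, mild and stringent pellets even rank patients and controls in opposite orders for TRIOBP-1. Here the cells are fixed before they meet Triton and nothing is fractionated, so ordinary blinded microscopy is appropriate.

1. Seed both conditions at the same density, and repeat the experiment with independent cultures. Crowding alters cell shape, which affects how easily clusters are seen.
2. Fix for 15 minutes, rinse in PBS, and permeabilise for 10 minutes. Fixation holds proteins in place, and the Triton then lets antibodies in.
3. Block and stain the coverslips together, using TRIOBP-1 antibody, a fluorescent secondary, phalloidin and DAPI. Include a coverslip without primary antibody, since specks of secondary can resemble clusters.
4. Have a colleague code the slides, so that expectations cannot guide imaging or scoring.
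5. Choose fields in the DAPI channel and collect stacks at constant, unsaturated settings. This prevents you from favouring striking cells and keeps brightness comparable.
6. Set the minimum size and intensity of a cluster before scoring. Use the phalloidin image to recognise normal staining along actin fibres, which should not count as a cluster.
7. Divide the number of cells with a cluster by the number of cells scored, and multiply by 100. Record the cells per field too, because a treatment that detaches cells changes the population you are counting.
8. Calculate one percentage per condition for each independent culture, since cells sharing a coverslip are not independent replicates.

Then break the code, compare treated with vehicle cultures, and report the difference in the percentage of cells with visible clusters.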